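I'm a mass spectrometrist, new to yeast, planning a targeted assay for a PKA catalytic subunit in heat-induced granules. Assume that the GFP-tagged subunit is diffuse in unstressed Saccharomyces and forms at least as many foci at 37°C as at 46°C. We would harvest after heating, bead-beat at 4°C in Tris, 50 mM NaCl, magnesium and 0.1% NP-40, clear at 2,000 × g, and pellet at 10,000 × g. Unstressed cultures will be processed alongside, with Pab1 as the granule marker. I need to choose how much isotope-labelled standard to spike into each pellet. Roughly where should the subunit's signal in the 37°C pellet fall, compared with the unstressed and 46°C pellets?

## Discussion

The natural prediction from the microscopy is that the 37°C pellet should contain about as much subunit as the 46°C pellet, with both well above the unstressed sample. That assumes that the foci survive extraction equally well, and counting them says nothing about their stability or how much protein each holds.

Suppose the 37°C pellet comes out nearly empty. Is there a good mechanism? For yeast, 37°C is a mild stress at which cells continue growing, and foci formed under mild stress can be dynamic assemblies, like P bodies, held together by weak interactions. Bead-beating dilutes their components enormously, in detergent and without crosslinking, so they can dissolve or break into pieces too small to sediment at 10,000 × g. At 46°C, heat drives extensive aggregation into much more solid granules that withstand lysis and pellet readily.

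Could the low salt and cold preserve the 37°C foci? They may help, but neither prevents loss on dilution, and this modest spin still requires large particles. Losing the biggest 46°C aggregates in the clearing spin could narrow the gap, though I doubt it would erase it. Pab1 won't settle the matter either, because it sediments strongly after severe heat shock and much less at 37°C, and it need not report on the structures holding the kinase. On balance, poor recovery at 37°C fits this protocol better than equal recovery.

I expect the 37°C signal to lie at or only slightly above the unstressed background, and well below the 46°C signal. I am moderately confident of that order, but cannot give a reliable fold difference. I would spike the 37°C pellets at the same low level as the unstressed ones and use more for 46°C, fixing the absolute amounts with one pilot set. A low 37°C result would not mean that the foci were absent in the cells.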